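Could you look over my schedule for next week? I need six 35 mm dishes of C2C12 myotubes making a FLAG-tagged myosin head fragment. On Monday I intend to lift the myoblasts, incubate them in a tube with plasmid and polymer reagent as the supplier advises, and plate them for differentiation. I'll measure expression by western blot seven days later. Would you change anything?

Yes, plate the cells ahead of time and transfect them attached, at about 95% confluence. Despite the supplier's advice, polymer transfection in suspension can leave C2C12 cultures looking poorly fused and making little protein. Attached cells cost almost nothing extra, while failed differentiation costs a week.

Watch the volume too, since halving it can lower expression, probably by leaving cells poorly covered. On Monday, replace each dish's medium with 200 µL serum-free DMEM, then add 200 µL of complexes, so that the monolayer sits under about 400 µL.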